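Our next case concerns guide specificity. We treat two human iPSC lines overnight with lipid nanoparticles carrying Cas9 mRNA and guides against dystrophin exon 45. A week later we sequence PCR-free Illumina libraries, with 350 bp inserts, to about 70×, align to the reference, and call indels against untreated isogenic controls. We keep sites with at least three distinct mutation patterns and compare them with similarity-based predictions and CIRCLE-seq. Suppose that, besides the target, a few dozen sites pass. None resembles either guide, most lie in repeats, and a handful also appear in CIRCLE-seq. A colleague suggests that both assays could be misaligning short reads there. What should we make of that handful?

Cas9 cuts where its guide pairs with DNA beside a PAM. It tolerates a few mismatches or a small bulge, but we still expect a true off-target site to resemble the guide. Our two assays infer cutting in different ways: genome sequencing looks for indels left by repair, while CIRCLE-seq looks for read ends piling up where purified DNA was cleaved. Both, however, depend on placing short reads correctly on the same reference.

Agreement between assays is persuasive when their errors are independent, and in repeats these are not. A 350 bp insert may contain no unique sequence to anchor it, so reads from slightly different copies collect at one position. Their differences look like several distinct indels, which is exactly what our three-pattern filter selects. The same collapse can pile background CIRCLE-seq reads into an apparent peak. Our isogenic controls remove inherited variants, but at 70× a low-frequency artifact can easily appear in a few treated reads and be missed in the control.

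Our colleague's explanation is therefore the likeliest one. Most passing sites lie where alignment is unreliable, and none offers the guides anything to pair with. We should treat the handful as probable shared artifacts, and we cannot count their appearance in both assays as confirmation of off-target editing.

To settle each site, we inspect mapping quality and excess depth, look for the same indels in raw reads from untreated cells, and check whether the CIRCLE-seq peak also appears without Cas9. For any that survive, we amplify from unique flanking sequence and sequence treated and untreated DNA deeply, using long reads where needed. We would accept a site as edited only if uniquely placed reads showed treatment-dependent indels clustered at a plausible cut position.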